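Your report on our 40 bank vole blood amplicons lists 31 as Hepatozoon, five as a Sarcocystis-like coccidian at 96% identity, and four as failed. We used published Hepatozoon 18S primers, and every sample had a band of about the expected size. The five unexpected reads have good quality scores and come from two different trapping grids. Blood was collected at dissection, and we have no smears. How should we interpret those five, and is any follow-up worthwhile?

Those five are most likely real detections of a tissue cyst coccidian. Commonly used Hepatozoon 18S primers also amplify related apicomplexans, giving similarly sized bands, and bank voles are intermediate hosts for Sarcocystis, including the brain parasites formerly called Frenkelia. The DNA could come from circulating stages or from cysts cut while collecting blood, so it does not establish a bloodstream infection. Carryover between carcasses or tubes is less likely with two grids involved, but check whether the five were dissected or extracted together.

Report them as "unidentified Sarcocystis-like coccidian DNA detected". A 96% match on a short, conserved 18S fragment supports neither a species name nor a new species. Treat their Hepatozoon status as unresolved, because Sanger sequencing shows the dominant product and even a clean trace can hide a co-infection. With Hepatozoon this common in your voles, they may well carry both. Hepatozoon is therefore confirmed in 31 of 40 (77.5%), with nine unresolved. The five also give no reliable coccidian prevalence, since Hepatozoon could mask it in the others.

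A modest follow-up is worthwhile. First trim primers and poor ends, inspect the traces for secondary peaks, repeat the BLAST search with attention to coverage, and place the five in a tree with Sarcocystidae and Hepatozoon references. Differences between them would argue against one contamination source, although identical reads would also fit a shared parasite. Then re-extract any remaining blood alongside a blank and sequence both strands.

If identity matters, use Sarcocystidae primers for longer 18S plus partial 28S or ITS1. If you kept the carcasses, examine squashes of skeletal muscle and brain for cysts and sequence any you find, as a matching cyst is the best confirmation. Frozen tissue is adequate.

To settle Hepatozoon status, use a second, hemogregarine-specific primer pair checked for mismatches to your coccidian sequence. Deep sequencing the existing amplicons can also reveal Hepatozoon, but cannot exclude it, because the original primers may have favoured the coccidian. Clean up and resequence the four failures too, since a band with no readable sequence can mean mixed templates. At future dissections, take heart blood with a fresh syringe and make smears.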